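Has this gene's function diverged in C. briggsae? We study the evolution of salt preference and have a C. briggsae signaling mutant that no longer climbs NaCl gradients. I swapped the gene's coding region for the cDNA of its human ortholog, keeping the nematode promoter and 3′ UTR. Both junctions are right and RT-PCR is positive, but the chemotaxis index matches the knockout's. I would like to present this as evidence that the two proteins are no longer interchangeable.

You cannot infer that yet, because detecting RNA does not establish adequate expression. In C. elegans, human PTEN placed between the daf-18 promoter and 3′ UTR can act like a deletion, although a different single-copy construct restores much of the missing function.

Borrow that construct's entire arrangement. After your native promoter, put GFP::T2A, the in-frame human sequence with a stop codon, and the unc-54 3′ UTR. Leave a loxP-flanked neomycin resistance and pharyngeal GFP cassette downstream. Which feature matters is unresolved, so changing only the UTR is a gamble. The precedent is also just one gene in another species, and it will not suit you if native UTR regulation is essential.

Test the new line with wild type and a matched null on one day. For each plate, divide the salt-zone count minus the control-zone count by their sum. Look for a gain over the null well beyond the scatter among plates.

If there is none, overexpress the cDNA from an extrachromosomal array in the relevant tissue. Rescue by the array would suggest that your knock-in's expression still needs work.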